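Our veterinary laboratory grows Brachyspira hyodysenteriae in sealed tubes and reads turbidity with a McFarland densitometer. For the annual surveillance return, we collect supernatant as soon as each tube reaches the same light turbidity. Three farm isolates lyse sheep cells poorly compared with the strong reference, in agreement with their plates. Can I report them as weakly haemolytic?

Hold them as unresolved for now. Equal turbidity does not ensure that strains have reached their full activity, and some that look weak on plates and in light cultures equal the reference once denser.

Run growth curves on your densitometer to choose two harvests, roughly corresponding to OD600 0.25 and 0.55. Assay independent cultures at both, with matched strong and weak controls. Report weak only if the gap clearly persists. If it closes, report strong capacity with density dependence. The later target is provisional, so continue sampling if lysis is still increasing.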